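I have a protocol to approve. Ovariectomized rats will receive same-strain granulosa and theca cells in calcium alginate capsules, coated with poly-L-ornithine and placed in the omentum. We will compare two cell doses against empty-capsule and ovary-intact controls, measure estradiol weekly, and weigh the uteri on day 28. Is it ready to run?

We are relying on cells in a material to deliver a constant dose. Materials can change in the body, so early performance may overstate later delivery. With these capsules, estradiol can slip while progesterone holds and gonadotropins stay suppressed, possibly because the gel calcifies. Labs differ on this, and anyone running a three-month implant should check estradiol weekly through day 90.

But that decline needs time. It begins around day 40-60, and our last tissue will be collected nearly two weeks before the early end of that range. We claim nothing about later output. I will approve the protocol as written, with calcium gelling, weekly samples and uterine weights on day 28.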